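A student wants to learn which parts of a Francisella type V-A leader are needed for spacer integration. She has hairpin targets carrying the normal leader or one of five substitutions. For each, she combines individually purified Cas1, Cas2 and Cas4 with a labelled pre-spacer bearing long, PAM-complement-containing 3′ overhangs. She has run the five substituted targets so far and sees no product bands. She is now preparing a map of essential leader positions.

A hasty map would call all five regions essential, although this reaction would probably fail on the normal leader too.

**1. Why do the empty lanes say nothing about the leader?**

The overhangs must be trimmed before integration. When these proteins are purified apart and mixed together, Cas1 can silence Cas4, despite activating it in some type I systems. The reaction then stalls before the leader matters.

**2. How should she repeat the comparison?**

She should expose 10 nM pre-spacer to about 5 µM Cas4 alone for 30 minutes at 18 °C, in magnesium buffer with DTT, adjusting the exposure so that shortened DNA persists. She should divide this among the six targets, each at 150 nM, adding 1 µM Cas1 and 5–10 µM Cas2 for 30 minutes at 30 °C. A co-expressed, co-purified complex is another option.

**3. When can she call a region important?**

She can do so when the normal leader yields product and the substitution reproducibly reduces it. A pre-trimmed substrate without Cas4 provides an independent check. Since the order effect has only qualitative support, she should also compare staged and simultaneous reactions on the normal leader.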